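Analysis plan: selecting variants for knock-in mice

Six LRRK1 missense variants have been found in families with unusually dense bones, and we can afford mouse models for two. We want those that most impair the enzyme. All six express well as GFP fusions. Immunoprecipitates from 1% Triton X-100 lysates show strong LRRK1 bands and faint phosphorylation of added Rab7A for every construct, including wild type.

Ranking the existing signals would be customary, but Triton depresses LRRK1 activity without reducing recovery, so functional variants could appear defective. Before choosing mice, we will repeat the pull-downs in 0.3% CHAPS with Triton-free washes. Like 1% digitonin, it preserves activity closer to recombinant levels. We will rank variants by (phospho-Rab7A / total Rab7A) / LRRK1 signal, relative to wild type. Since supporting evidence is sparse, we will also check wild type in CHAPS and Triton against recombinant enzyme. Direct cellular blots can retain Triton, because the milder detergents roughly halve Rab7A extraction.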